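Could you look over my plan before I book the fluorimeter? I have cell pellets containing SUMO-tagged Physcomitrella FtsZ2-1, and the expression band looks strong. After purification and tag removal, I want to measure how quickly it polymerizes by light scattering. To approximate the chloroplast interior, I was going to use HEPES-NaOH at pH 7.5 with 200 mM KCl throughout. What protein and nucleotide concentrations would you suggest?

Change your buffer first. Imitating the chloroplast fails here because this protein aggregates near neutrality, precipitates as KCl rises and is inhibited by sodium. Lyse in pH 9.5 glycine buffer, then run your reactions in 37.5 mM glycine-KOH pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. Try 7.5 µM protein with 5 mM GTP at 25 °C, reading at 350 nm. Support for this recipe is limited, so check by electron microscopy that filaments appear only with GTP. Your rates may differ from those inside chloroplasts.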